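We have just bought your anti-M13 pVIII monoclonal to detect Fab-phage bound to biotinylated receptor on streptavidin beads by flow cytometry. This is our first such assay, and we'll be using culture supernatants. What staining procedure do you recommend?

We suggest capturing the phage on the beads, washing, and then adding the antibody, because free phage compete for it and can dim the signal. These are starting conditions, using PBS with 1% BSA and 0.05% Tween 20 throughout. Avoid milk, which contains biotin.

Coat the beads for 30 minutes with about 1 µg of receptor per 100 µg of beads. Wash, block for 30 minutes, and dispense about 50,000 beads per well. Add 50 µl of clarified supernatant diluted 1:2 in buffer, shake for an hour at room temperature, and wash three times with 200 µl.

Add 50 µl of anti-pVIII at 1 to 2 µg/ml for 30 to 45 minutes and wash twice. If your antibody is unconjugated, follow with a PE or Alexa Fluor 647 secondary for 30 minutes in the dark and wash twice more. Choose one that doesn't recognise your Fab, and avoid streptavidin detection. Gate on single beads and record the median fluorescence of at least 2,000.

Include irrelevant Fab-phage, a no-phage well and a known binder if available, and test each clone on beads without receptor.

On the first run, titrate the antibody from 0.3 to 10 µg/ml and try supernatants at 1:2, 1:10 and 1:50. High background usually responds to more dilution and washing. If it still climbs with phage titre, try adding anti-pVIII at 1 µg/ml straight to the bead and phage mixture and washing only afterwards. Free phage probably absorb excess antibody, leaving less to stain nonspecifically stuck phage. This may not help on blocked streptavidin beads, so compare both orders using your irrelevant phage dilutions and known binder. If signals are weak, PEG precipitate the phage to concentrate them tenfold.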